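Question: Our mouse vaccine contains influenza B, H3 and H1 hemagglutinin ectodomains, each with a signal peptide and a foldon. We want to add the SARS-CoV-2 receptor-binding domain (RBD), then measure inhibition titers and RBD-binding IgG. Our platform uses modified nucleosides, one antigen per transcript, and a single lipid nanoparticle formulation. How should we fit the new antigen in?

Best answer: Adding to a multi-antigen vaccine raises the question of whether any existing protein acquires something on its end, since attachment can compromise a domain. In foldon-linked fusions, an antigen ahead of B hemagglutinin can cut B titers, and sometimes its neighbor's, probably because B needs its N-terminus free. Those designs call for B first and newcomers last.

That problem requires a shared polypeptide, and you have one antigen per transcript. Your B hemagglutinin will still directly follow its own signal peptide. Packaging RNAs together does not join their products, so there is no antigen order to choose.

Make a fourth mRNA encoding the RBD with its own signal peptide, and check its expression as you normally would. Leave the three hemagglutinin constructs unchanged, mix the four RNAs, formulate them, and proceed with your planned assays.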